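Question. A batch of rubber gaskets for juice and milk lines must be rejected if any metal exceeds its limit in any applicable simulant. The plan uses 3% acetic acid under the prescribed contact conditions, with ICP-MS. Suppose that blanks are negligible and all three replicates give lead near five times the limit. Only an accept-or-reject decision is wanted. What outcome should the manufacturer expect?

Model answer. Laboratory contamination is an unlikely explanation, given the negligible blanks.

One liquid is being used to judge an article that meets unlike foods. That can mislead when another liquid extracts more, because a low result is then mistaken for the maximum. Elastomers can release far more lead or nickel into 50% ethanol than into acid, so passing these gaskets would require both liquids, with each element judged by its higher result.

However, that error needs an apparent pass. Here lead already fails in a simulant that applies to juice. Ethanol might well extract more, but the higher of two results cannot fall below the acid result. The manufacturer should expect rejection, and the laboratory should report it from the acid test as planned.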